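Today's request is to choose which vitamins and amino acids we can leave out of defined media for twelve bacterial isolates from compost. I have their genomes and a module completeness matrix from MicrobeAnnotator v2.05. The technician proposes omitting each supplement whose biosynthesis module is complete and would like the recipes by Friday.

A falsely complete pathway could leave a culture starving. This annotator accepts even meaningless matches to KOfam profiles lacking bit score thresholds, so I cannot use the matrix yet. I will look up those KOs in our release's metadata, drop them, and recalculate. A dropped hit returns only if it reaches the lowest score among its profile's training sequences. For unannotated proteins, I will accept weaker hits only when all those reaching half their threshold, with e-values at most 1e-5, name one KO. Wherever a pathway remains unassessable, its supplement stays in.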